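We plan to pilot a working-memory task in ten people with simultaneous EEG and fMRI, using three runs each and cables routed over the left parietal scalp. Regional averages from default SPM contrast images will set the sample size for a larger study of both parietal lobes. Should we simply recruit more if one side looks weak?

Any group map you make will pass through a rule that everyone must satisfy, and under such rules each added subject is another chance to lose something real. Maize geneticists who demand a mutation in every fertile relative can lose the right gene to one exceptional plant.

SPM's group mask similarly requires voxels to exceed 80% of global mean intensity in everybody. Recruiting more can only preserve or enlarge a hole, and each person's regional average omits the voxels excluded by their own mask.

EEG equipment, probably the cables, can darken cortex enough to leave it untested. Examine the pilot's masks and mean images first. If excluded cortex retains signal, multiply each person's normalised, smoothed volumes by the group mean image divided by theirs. Refit, confirm coverage, and only then calculate your sample size.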